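Dear student,

A chemist who finds bromine missing from a product might hastily blame the starting material. Yet hydrochloric acid, added only to remove a protecting group, can strip bromine from a very electron-rich ring, probably by reversing the bromination.

Likewise, a biochemist who returns copper and zinc to the enzyme SOD1 may credit the bound metals when it stops aggregating. But the treatment can also oxidize cysteines, which possibly explains the change. Both procedures quietly alter what is being examined. Now consider your plan.

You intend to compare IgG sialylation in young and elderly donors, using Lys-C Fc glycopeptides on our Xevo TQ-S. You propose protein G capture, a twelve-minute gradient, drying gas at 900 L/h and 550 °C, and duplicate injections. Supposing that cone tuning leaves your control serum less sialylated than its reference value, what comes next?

You too have a forceful step between sample and answer, and such steps can manufacture close relatives of delicate molecules. Your acid or copper is the hot spray, and your vulnerable group is sialic acid. Its loss would make donors seem richer in unsialylated forms than they are.

An unresponsive cone ramp offers no reassurance. On this instrument, fragmentation can instead follow desolvation temperature, gas flow and, more weakly, capillary voltage, probably arising as droplets form and dry. Inject a pure sialylated standard and divide the desialylated area by the sum of desialylated and intact areas. Then vary those three settings together, starting near 400 °C, 400 L/h and 3 kV, until that fraction is minimal and the signal still adequate.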